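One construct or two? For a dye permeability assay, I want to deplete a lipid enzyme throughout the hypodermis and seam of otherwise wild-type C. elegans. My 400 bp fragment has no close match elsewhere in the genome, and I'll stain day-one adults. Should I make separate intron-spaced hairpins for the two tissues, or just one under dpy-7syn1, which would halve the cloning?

Best answer: People will ask about off-target silencing, but your unique fragment makes that unlikely. What matters more is that the cheaper plan supplies one site and counts on onward delivery to another. Even where a delivery system exists, the second site may receive too little to respond.

For you, that site is the seam. It could go on making enzyme, so a sound cuticle would lead you to underrate the gene's importance.

Make both. Although worm RNAi is systemic, a dpy-7syn1 hairpin can shut down hypodermal GFP while seam GFP looks untouched, an observation that remains unexplained. Drive the second hairpin with the srf-3 first intron plus minimal pes-10. Don't count on native dpy-7 to cover both, as its activity in dividing seam cells is weak.

Spread differs among labs and source tissues, so try GFP hairpins first against reporters in both tissues. Score each animal's signal as absent, reduced or unchanged relative to non-carriers.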